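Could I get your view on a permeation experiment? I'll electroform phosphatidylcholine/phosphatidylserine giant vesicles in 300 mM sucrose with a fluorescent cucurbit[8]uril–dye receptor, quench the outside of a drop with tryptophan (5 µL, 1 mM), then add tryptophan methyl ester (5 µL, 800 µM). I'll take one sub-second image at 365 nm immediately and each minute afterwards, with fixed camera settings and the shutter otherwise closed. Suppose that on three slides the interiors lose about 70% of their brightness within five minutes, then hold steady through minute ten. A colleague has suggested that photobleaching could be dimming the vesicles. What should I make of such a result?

I'll start with the receptor, since its light is what gets counted. After electroformation it sits both inside and outside the vesicles. It is large and charged, so the inside portion should stay put. Tryptophan quenches the outside portion and, being a zwitterion, crosses very slowly. The methyl ester has lost the carboxylate, and an appreciable fraction is neutral near pH 7, so it can cross, bind the receptor and quench it. Some ester could hydrolyse or lodge in the membrane, but little should hydrolyse in ten minutes, and the outside solution is a huge reservoir relative to the vesicles.

Could the dye be destroyed by the imaging instead? By minute five it has had six exposures, totalling under six seconds. To lose 70%, it would have to bleach by roughly 20% per exposure. The next five identical exposures should then take it from 30% to about 10%, yet it holds steady. Bleaching could only fit if the lamp were very harsh and the remaining 30% were all unbleachable background. I find that much less likely than binding reaching equilibrium.

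I also wonder whether the receptor could escape, because the additions may dilute the sucrose and stretch the membranes. That depends on the drop volume and solvent, but osmotic pores tend to cause abrupt, uneven losses and reseal quickly. Releasing 70% of the contents would take a severe mismatch, so I wouldn't expect it from small additions to vesicles that remain intact.

I would therefore read this as tryptophan methyl ester entering the vesicles and quenching the receptor, equilibrating within about five minutes. The 70% reflects receptor occupancy, residual emission and background, so it isn't the fraction of ester that entered. Photobleaching is a poor explanation, and a slide given solvent instead of ester, imaged on the same schedule, would show your colleague how little it contributes.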